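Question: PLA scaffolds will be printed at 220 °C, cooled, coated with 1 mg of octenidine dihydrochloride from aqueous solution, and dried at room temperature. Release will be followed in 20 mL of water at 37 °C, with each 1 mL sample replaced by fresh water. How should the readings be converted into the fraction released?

Model answer: The calculation describes the specimen only if the liquid has capacity to spare, and hot fabrication can remove that margin by altering a solute. Octenidine taken to about 220 °C can become poorly water-soluble though still active, possibly by losing HCl, and is then better tested in 2 wt% Tween 20.

That requires the drug itself to be heated. Here it is applied after cooling, so it remains the purchased salt, and the maximum of 0.05 mg/mL is far below its solubility.

Keep water and apply the ordinary sampling correction. Multiply the current concentration by 20 mL, add 1 mL times the sum of all earlier concentrations, and divide by the measured drug content.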